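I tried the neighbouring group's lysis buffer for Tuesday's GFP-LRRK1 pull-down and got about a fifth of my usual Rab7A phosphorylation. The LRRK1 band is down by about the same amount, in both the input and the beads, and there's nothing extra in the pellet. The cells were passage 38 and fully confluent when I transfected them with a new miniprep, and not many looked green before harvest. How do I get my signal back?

Fix the transfection, as the buffer looks innocent. Few cells were green before lysis, and Rab7A phosphorylation fell in step with LRRK1, so activity per molecule is about normal.

Full confluence is the likeliest cause, followed by the miniprep and then passage number. Thaw an earlier vial, let it recover for two or three passages, and transfect at 60 to 70% confluence with a proven or endotoxin-free midiprep.

Meanwhile, compare old and new DNA in subconfluent wells of your current cells. If only the new DNA fails, check its concentration and digest pattern, then remake it. If both fail, try the younger cells with fresh transfection reagent and test for mycoplasma. Look for your usual GFP level at 24 hours before committing to another pull-down.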